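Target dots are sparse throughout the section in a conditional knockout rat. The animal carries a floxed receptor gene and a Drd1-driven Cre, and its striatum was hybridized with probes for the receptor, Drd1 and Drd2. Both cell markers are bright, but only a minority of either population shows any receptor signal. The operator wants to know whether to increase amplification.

**Possible cause.** Both populations may have lost the transcript. In mice, GENSAT Drd1-Cre can remove a floxed gene's mRNA from most accumbens shell D2 neurons along with D1 neurons. Support for this is limited and does not establish what a rat driver does, but any past Cre activity can leave a permanent deletion. Extra amplification may only raise background.

**Test.** Repeat the hybridization with Cre-negative rats and, if available, germline nulls in one batch. Weak Cre-negative staining points to the assay or naturally low expression. Otherwise, derive intensity and dot thresholds from the references and score coded slides. Using positive fractions, compute retention separately for D1 and D2 as (conditional − null) / (Cre-negative − null). D2 retention well below one indicates real loss.

**Residual dots.** Permissive scoring can make something like a fifth of null cells positive, so without a null these dots remain ambiguous. Check for probe overlap with retained exons, and run RT-PCR across the deletion to detect truncated RNA.

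**Action.** If both populations are depleted, report the model as affecting both.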